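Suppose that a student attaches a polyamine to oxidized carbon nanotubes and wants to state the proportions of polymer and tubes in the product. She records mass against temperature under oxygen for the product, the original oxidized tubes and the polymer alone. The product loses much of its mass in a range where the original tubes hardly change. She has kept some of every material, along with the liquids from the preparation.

Question 1. Can she obtain the composition by subtracting the original tubes' mass loss?

She cannot do so reliably. Subtraction assumes that the tubes are equally stable with and without a coating, yet coated tubes appear to burn together with the polyamine. Their carbon is then counted as polymer, which can be overstated by a factor of two or three. Heating the ingredients separately misses the effect because it requires both together. With these curves alone, she should report mass loss and leave the composition undetermined.

Question 2. What should she do to get the proportions?

She should use nitrogen to trace the polymer. First, she washes the product free of unbound polymer and nitrogen-containing solvents or reagents, and dries all samples thoroughly. Second, she obtains replicate CHN analyses of the product, original tubes and neat polymer. She must use the very derivative she applied, since quaternization and counterions alter nitrogen content. Third, she confirms that the nitrogen increase is clearly larger than the replicate scatter. Fourth, she enters the nitrogen mass percentages into this formula:

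Polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes).

Finally, she subtracts from 100 to find the nanotube percentage. Hypothetical values of 2.0% for the product, 0.2% for the tubes and 12.2% for the polymer would give 15% polymer and 85% tubes.

Question 3. How can she check the answer, and what are its limits?

She can measure polymer in the supernatant and washes and deduct it from the amount added. She should also revisit the curves, where a loss well beyond the calculated polymer plus the bare tubes' contribution suggests early burning. That explanation rests on narrow, indirect evidence, so no standard correction factor is justified.

The nitrogen calculation requires bound and neat polymer to have the same composition. It becomes imprecise on nitrogen-rich supports and cannot measure nitrogen-free coatings. Thermogravimetry may still serve if the product itself shows demonstrably separate decomposition steps, while inert-gas runs with char correction would need validation.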